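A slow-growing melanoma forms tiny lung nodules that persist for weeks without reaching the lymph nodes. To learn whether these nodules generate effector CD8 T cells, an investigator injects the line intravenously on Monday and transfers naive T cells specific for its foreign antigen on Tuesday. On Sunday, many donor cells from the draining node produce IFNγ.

The transfer came only one day after injection, when dying tumor cells probably act as an adjuvant. Established nodules, even stable ones with uninvaded nodes, can activate naive cells yet yield few effectors. Repeat the transfer one and two weeks after seeding, keeping Tuesday's as a positive control. Measure CD69 after 24 hours and peptide-stimulated IFNγ after five days, against unchallenged recipients, and verify tumor-free nodes by quantitative PCR. Preserved CD69 induction with little IFNγ suggests incomplete differentiation. Findings vary between laboratories, so test each model directly.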